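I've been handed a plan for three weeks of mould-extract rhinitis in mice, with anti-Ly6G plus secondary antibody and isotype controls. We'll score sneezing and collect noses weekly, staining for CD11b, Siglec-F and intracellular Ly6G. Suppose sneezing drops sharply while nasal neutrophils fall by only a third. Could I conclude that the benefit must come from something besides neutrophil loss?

That "third" would be a fraction of a composite pool. A big change in a small compartment looks slight once the unresponsive remainder is included. I remember that trypanosomes build labelled acetate into fatty acids without visibly enriching the total, probably because so much unlabelled fat is already there.

Persisting neutrophils could be my unlabelled fat. A modest overall fall might contain the near-disappearance of one subset, and I'd go hunting for side effects while overlooking it.

Specifically, weeks of this treatment can suppress nasal Siglec-F+ neutrophils while reducing Siglec-F− ones erratically. The mechanism is unknown and other labs get mixed results, so I need to check our model. I'll divide the Ly6G+ gate by Siglec-F and compare each absolute count with controls on days 7, 14 and 21. If only the positive cells stay low, reduced sneezing would implicate them, without proving them solely responsible, since the antibody targets both.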